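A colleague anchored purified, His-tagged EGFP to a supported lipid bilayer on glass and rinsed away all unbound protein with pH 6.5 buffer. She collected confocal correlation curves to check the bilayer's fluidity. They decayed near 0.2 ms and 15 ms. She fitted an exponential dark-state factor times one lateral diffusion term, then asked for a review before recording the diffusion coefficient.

Assigning the faster decay to blinking is customary, but it can mislead in cells, where tagged protein on internal membranes diffuses through the focus. That situation calls for an added 3D diffusion term and a pinhole test.

This sample, however, is a rinsed bilayer between glass and buffer, so it has no such pool. EGFP also flickers through protonation on this timescale in mildly acidic buffer. Her fit is appropriate. She should calculate D = w₀²/(4τD) from the slow time and calibrated lateral focal radius, and record it.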